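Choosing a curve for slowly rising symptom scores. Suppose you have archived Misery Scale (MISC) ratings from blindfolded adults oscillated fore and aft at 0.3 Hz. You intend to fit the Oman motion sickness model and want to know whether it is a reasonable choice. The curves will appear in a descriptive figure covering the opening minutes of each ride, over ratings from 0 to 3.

The figure ends at MISC 3 and describes rides that are already over. No rider's stopping time depends on it.

The model causes trouble when it is used to promise a margin before vomiting. Given several sessions of this motion, about a quarter of adults retch or vomit once or more within 30 seconds of a stopping score of 6, sometimes after a plateau. Because the model always levels off under constant motion, it cannot foresee that jump. Your figure makes no claim about that stage, so fit it normally.

1. Use each ride's recorded acceleration to derive the model input.
2. Select the early ratings by the same rule for every ride.
3. Estimate the parameters by minimising the squared differences between modelled and reported scores. Fix any parameters that these short records cannot determine, and state their values.
4. Plot the residuals against time to check for systematic misfit.

If the residuals are acceptable, use the Oman curves and draw them over the fitted interval.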